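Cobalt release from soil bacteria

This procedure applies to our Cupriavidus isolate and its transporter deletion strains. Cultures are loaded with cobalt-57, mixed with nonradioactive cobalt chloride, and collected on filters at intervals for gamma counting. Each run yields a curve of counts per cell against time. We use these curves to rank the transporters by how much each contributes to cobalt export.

1. Measure the cobalt concentration that halves growth (IC50) for every strain. Losing exporters can lower tolerance over a hundredfold, so the parent's value is no guide.

2. Try several chase doses, beginning around a tenth of each IC50 and well above the tracer concentration. Simply adding more can backfire, because surplus cobalt may inhibit cells and dilute their internal label.

3. Determine total cellular cobalt by ICP-MS before and after every chase. The gamma counter cannot see the unlabeled load.

4. Run a parallel chelator chase, such as 100 µM EDTA. It suppresses tracer uptake without adding metal, whereas gentle cobalt chases may give only net rates.

5. Fit C(t) = C0 × exp(−kt). Report k and retained label beside an unchased control, because an overestimated C0 inflates the initial rate, k × C0.

6. Lower any dose at which label loss slows while total cobalt climbs steeply, or the ranking may reflect overload. This slowdown rests on limited zinc evidence, so let steps 2 and 3 establish whether it occurs with cobalt.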